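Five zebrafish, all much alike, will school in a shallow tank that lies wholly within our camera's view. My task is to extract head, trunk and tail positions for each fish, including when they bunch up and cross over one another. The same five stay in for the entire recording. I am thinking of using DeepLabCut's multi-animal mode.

That mode drops keypoints when look-alikes bunch. I'll correct its identity swaps, overlay two dots per fish in individual colors, and train a single-animal EfficientNet_b0 project on the overlaid video, naming every fish's landmarks separately. This yields more correct points, though sometimes more misplaced ones. For fish, the gain is established only on videos that supplied training frames, so I'll hand-label unseen crossings and score both trackers as correct points over all true points. I'll change over if the overlay scores higher with acceptable misplacements.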